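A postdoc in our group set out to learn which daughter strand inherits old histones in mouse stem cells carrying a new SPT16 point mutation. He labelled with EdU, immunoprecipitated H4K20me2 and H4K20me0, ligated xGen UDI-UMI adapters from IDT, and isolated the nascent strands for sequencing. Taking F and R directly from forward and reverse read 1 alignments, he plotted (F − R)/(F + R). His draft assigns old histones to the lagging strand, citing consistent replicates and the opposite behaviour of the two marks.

In SCAR-seq libraries built with xGen UDI-UMI adapters, the sequence read out is reported to be the complement of the nascent strand. Nascent forward fragments therefore land in R, and the appropriate score is (R − F)/(R + F). His curves have the right height, but each needs multiplying by −1, exactly once. That would change his conclusion to a leading-strand preference.

Neither of his checks addresses this. Replicates agree just as well when all of them are inverted, and old and new histones still oppose each other when both are inverted. A flat wild-type profile would be equally uninformative, as would overlaying the new mutant on fork directionality.

What the draft needs is a sample whose answer is already known. He should prepare H4K20me2 libraries from MCM2-2A cells with identical adapters and processing. Their strong leading-strand bias should give a trough left of initiation zones and a peak to the right. Because the adapter behaviour rests on a published note relaying the manufacturer's word, this control should have the final say.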